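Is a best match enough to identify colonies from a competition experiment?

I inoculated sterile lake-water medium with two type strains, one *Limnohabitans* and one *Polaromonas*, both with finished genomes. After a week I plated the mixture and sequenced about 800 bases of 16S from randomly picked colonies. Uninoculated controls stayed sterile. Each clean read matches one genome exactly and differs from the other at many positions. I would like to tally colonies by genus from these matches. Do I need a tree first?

Best answer: No, your matches are sufficient.

Extra work is warranted when an unknown sequence takes its genus from a nearby database entry. Among close relatives like these, small errors in the reference alignment can shift the tree, and an environmental label such as Lhab-A2 may cover more than one genus. In that situation, you would realign references and queries together, bring in all neighbouring genera, and see whether the groups persist at different lengths.

Your flasks contain two known type strains that you put there yourself. Their identities were settled before the experiment, and each read only has to show which of the two formed the colony. No curated alignment or tribe label enters that decision, and an exact match to one strain with many differences from the other answers it.

Assign each colony to its matching strain and calculate the proportions for each flask. Give the strain numbers, genome accessions and matching rule in your methods. Describe the result as a share of recovered colonies, since the strains may not grow equally well on plates.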